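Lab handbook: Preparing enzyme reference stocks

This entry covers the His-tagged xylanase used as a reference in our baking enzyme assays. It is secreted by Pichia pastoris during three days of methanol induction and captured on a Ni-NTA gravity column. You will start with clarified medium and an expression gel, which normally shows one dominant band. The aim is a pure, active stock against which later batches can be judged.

Do not approve a stock from its gel alone. Proteins made this way can hold a yellow pigment that persists through imidazole and even 1 M NaCl. The key treatment is an on-column wash with lauryldimethylamine N-oxide (LDAO). Its support comes only from nanobodies, so begin with two small portions of enzyme and omit LDAO from one.

1. Prepare a base buffer of 20 mM Tris and 150 mM NaCl at pH 8.0 for all washes and elution.
2. Dialyze the medium against PBS so that the enzyme binds efficiently, then load it. Redissolved ammonium sulfate pellets may bind poorly without further cleanup.
3. Apply 20 column volumes (CV) with 20 mM imidazole to remove weakly bound proteins.
4. **Apply 20 CV with 1% LDAO to detach the pigment.** Save this fraction. Do not swap detergents, because Triton X-100 is ineffective and Empigen helps only modestly.
5. **Apply 30 CV of base buffer alone to rinse out the LDAO.** Traces may remain, so measure them if your assay is sensitive to detergent.
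6. Recover the enzyme with 300 mM imidazole.
7. Scan both eluates at equal protein concentration, blanking with elution buffer. Pigment appears as a broad peak near 400 nm. A passing sample is colorless, with nothing detectable from 350 to 500 nm. If the untreated portion passes, leave LDAO out in future. Enzymes with their own chromophores confound this test.
8. Run the saved wash on SDS-PAGE and assay both eluates, because detergent can harm sensitive proteins. If activity drops, try 0.1–0.5% LDAO and scan again, as these lower strengths are unproven.
9. If the enzyme cannot tolerate LDAO, try hydrophobic interaction chromatography. Cation exchange is another option if it is stable below its isoelectric point.

The pigment is not known to impair activity assays, so do not discard earlier results on color alone.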